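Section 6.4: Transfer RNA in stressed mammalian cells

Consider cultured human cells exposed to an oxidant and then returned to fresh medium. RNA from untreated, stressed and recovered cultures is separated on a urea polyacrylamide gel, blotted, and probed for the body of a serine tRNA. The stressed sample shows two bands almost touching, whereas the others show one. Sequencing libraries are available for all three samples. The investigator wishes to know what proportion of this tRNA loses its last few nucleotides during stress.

Assign the bands by their 3′ ends, because their order may not follow length. In starved Trypanosoma brucei, threonine tRNA lacking CCA runs above intact tRNA on 8% polyacrylamide with 7 M urea, despite being three nucleotides shorter. Residual folding is a possible but unproven cause. For other tRNAs and gels, the direction must be established experimentally.

1. Deacylate the RNA and ligate an adapter with a splint that pairs with the complete tail. Compare with a no-ligase lane. Only intact tRNA should shift. Alternatively, apply CCA-adding enzyme, which should move trimmed tRNA to the mature position, whether up or down.
2. Exclude charging, whose shift vanishes after mild alkaline treatment, and precursors, which bind leader or trailer probes.
3. Count reads with complete, partial and missing tails, remembering that the genome does not encode the tail. Tailless reads should rise and fall with the candidate band, although library bias prevents an exact match.

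When the end test, reads and time course agree, divide trimmed signal by trimmed plus intact signal, leaving out any half-sized fragments.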